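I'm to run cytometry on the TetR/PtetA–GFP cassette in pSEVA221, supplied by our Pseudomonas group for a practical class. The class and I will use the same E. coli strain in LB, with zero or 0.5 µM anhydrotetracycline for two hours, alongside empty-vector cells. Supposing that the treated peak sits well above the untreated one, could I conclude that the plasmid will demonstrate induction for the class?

I'd be calling a repressed promoter "off", and repression can leave plenty of output. T7-family promoters keep expressing even with saturating repressor, possibly because polymerase slips in after DNA replication.

For that to spoil the class, the students' untreated cells would have to be much brighter than mine. A change of host could do it: this very cassette can be almost fully on without inducer in P. putida. Results with Tet designs there vary among labs, so anyone making that move should test their own construct.

We aren't making it, whoever supplied the tube. The cassette is regulated in E. coli, and I'm measuring it in the strain and medium that the students will use. Separated peaks would mean just what they seem to. I'd report the background-subtracted fold induction and hand the plasmid over.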